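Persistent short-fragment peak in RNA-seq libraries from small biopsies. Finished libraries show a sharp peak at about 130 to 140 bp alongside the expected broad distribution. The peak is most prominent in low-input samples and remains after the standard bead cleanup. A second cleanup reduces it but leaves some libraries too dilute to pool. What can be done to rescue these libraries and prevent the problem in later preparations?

That peak is almost certainly adapter dimer, which forms when adapter greatly exceeds insert. It clusters efficiently, so aim for below about 0.5% of the final pool.

For the existing libraries:

1. Pool first, then clean. Balance libraries by their molarity over roughly 200 to 700 bp, grouping those with similar dimer levels. Clean with 0.8x beads and elute in 15 to 20 µl, avoiding overdrying.
2. If dimer persists, size-select the pool by Pippin or PAGE, allowing for some loss.
3. Give libraries that are already too dilute three to five PCR cycles with P5/P7 primers, then clean again. Remove dimer first because it amplifies preferentially, and amplify individually to avoid index swapping. This restores concentration but not complexity.
4. Remake any library with almost no insert peak, or accept modest residual dimer and sequence deeper if the facility agrees.

For later preparations, the most useful change is less adapter. Follow the kit's low-input dilution, testing a further twofold and fivefold dilution on spare RNA. Add adapter separately from the ligation mix, and remove the excess thoroughly before PCR, with a second 0.9x cleanup if needed. Quantify RNA fluorometrically and shorten fragmentation for degraded samples, so that inserts stay separable from dimer.

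If biopsies routinely yield under about 10 ng, switch to a ligation-free kit such as SMARTer Stranded Total RNA-Seq Pico.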